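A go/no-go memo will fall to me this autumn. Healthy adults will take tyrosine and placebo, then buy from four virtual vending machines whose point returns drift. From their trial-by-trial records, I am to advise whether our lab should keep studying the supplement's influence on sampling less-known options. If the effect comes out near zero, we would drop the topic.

I can't rest that decision on one fit. Among healthy adults with four drifting options, a last-choice repetition bonus leaves tyrosine's exploration effect near zero, but a better-fitting choice trace makes it borderline negative.

I'll try both, updating each machine's trace from zero each session: H ← H + α(picked − H), with picked being 1 or 0. Fixing α at 1 gives the last-choice version.

Given conflicting estimates, I'll use the trace only if it predicts better and distinguishes simulated changes in exploration, repetition and α, singly and combined. Otherwise, my memo will present both.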